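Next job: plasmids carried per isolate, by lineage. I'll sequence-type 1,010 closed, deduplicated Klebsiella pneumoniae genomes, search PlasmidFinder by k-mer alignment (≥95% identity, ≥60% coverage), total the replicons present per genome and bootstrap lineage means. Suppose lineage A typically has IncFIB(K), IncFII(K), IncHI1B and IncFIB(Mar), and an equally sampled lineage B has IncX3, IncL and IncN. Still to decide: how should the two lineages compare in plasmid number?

I start with DNA molecules, but the search returns replicon names, and summing them discards which molecule each came from. That gives A four and B three. The ranking holds only if A's replicons mostly sit apart, so do they?

Probably they don't. IncFIB(K) and IncFII(K) commonly share one pKPN-type plasmid, while IncHI1B and IncFIB(Mar) commonly share one pNDM-MAR-type plasmid. IncX3, IncL and IncN usually occupy separate molecules. One shared backbone in A erases its lead, and two reverse it. Bootstrapping would only put a tight interval around the wrong quantity.

I also leave behind plasmids with divergent or unlisted replicons. These could raise either total, but nothing here suggests that they favour A.

So I expect A to carry about two plasmids and B about three among those typed, the opposite of the replicon totals. Since the genomes are closed, I can check this directly by counting circular non-chromosomal sequences per isolate, assigning each replicon hit to its molecule, retaining untyped plasmids and excluding chromosomal hits. I would bootstrap those counts and report replicon number separately.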